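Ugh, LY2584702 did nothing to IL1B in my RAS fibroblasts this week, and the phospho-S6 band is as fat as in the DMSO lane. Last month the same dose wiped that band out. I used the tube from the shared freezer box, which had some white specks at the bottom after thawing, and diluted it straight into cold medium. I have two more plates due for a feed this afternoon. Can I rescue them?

Probably, yes. My bet is that the drug came out of solution, so the cells saw very little. LY2584702 is poorly soluble, the specks suggest it had already precipitated in the tube, and cold medium makes that worse. With phospho-S6 untouched, this week's IL1B result tells you nothing about S6K.

For this afternoon, make fresh stock in dry DMSO or take an unopened aliquot. Check the solubility and molecular weight for your form, since the free base and tosylate differ. If the shared tube is all you have, warm it to 37 °C for ten minutes, vortex or sonicate, and use it only if it clears completely. Add your usual dose to prewarmed complete medium while mixing, keep DMSO matched and ideally at or below 0.1%, and look for crystals under the microscope.

If you can spare wells, lyse a treated and a DMSO well after two to four hours and blot for phospho-S6 and total S6. A third well with 20 nM rapamycin makes this a useful diagnostic. If fresh drug clears the band, the old tube or the dilution was at fault. If only rapamycin does, recheck the stock calculation and get new powder. If neither does, look at the antibody and blot. With no usable LY2584702 today, feed as normal and start when you have some, since rapamycin also affects 4E-BP1 and would answer a different question.

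Assuming these plates got the same bad dosing, count today as their first day of treatment, run the full duration if they stay healthy, and harvest the controls alongside. That tests whether the drug lowers IL1B once induction is under way. If you meant to block it from the start of RAS induction, keep them as a pilot and set up a fresh batch. Even with phospho-S6 gone, LY2584702 may lower IL1B only slightly in RAS fibroblasts, so include S6K1/2 siRNA or 25 nM Torin 1 in your next batch to show that IL1B can respond.

Freeze the new stock as single-use aliquots in your own box, because repeatedly opened DMSO takes up water, and warn whoever shares that tube.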